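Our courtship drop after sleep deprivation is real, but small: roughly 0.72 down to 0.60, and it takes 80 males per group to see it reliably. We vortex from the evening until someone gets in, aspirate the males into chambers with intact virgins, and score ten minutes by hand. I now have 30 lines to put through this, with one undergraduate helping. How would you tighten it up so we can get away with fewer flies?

I'd lengthen and fix the shaking window first. One night ending around lights-on tends to affect courtship only weakly, and a variable finish changes both deprivation and circadian phase. Fly numbers fall fourfold if you halve the scatter or double the effect.

1. Shake for 16 hours, from lights-off until four hours after lights-on, at about 15 seconds per minute. Film about 30 minutes later at the same hour daily. The gain may vary with strain, so pilot 24 reference males per treatment and check that they still walk.
2. Use singly housed males of one age, with five minutes to settle behind a divider.
3. Pilot decapitated virgins, which remove variation from receptivity and mating. If you keep intact ones, score only until copulation.
4. Film both treatments together in multiwell chambers and score blind. Sampling every ten seconds saves labor.

Then screen about 20 males per treatment per line, split across days with a reference line, and retest the extremes. Expect to catch large differences, since proving that a line lacks the drop takes many more flies if it stays small.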